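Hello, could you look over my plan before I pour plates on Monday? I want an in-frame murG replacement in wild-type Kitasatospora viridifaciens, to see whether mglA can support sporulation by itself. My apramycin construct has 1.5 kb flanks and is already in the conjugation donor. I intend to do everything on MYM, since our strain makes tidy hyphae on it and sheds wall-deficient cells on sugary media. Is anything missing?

Change your selection plates. MYM can yield no murG deletions, although the finished mutant grows and sporulates on it, so your plan could make the gene look essential.

1. Make LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add 25 mM magnesium chloride and 5% horse serum.
2. Mate on it at 30°C. After roughly 20 hours, overlay with apramycin (50 µg/mL) and nalidixic acid. If mating is poor, mate on standard agar and select on LPMA.
3. Wait one to two weeks, then do all restreaking and backbone-loss screening on LPMA, because the second crossover is what removes murG.
4. Confirm by sensitive PCR that no chromosome retains the gene.
5. Transfer promptly to MYM, which limits selection for wall-free variants. Compare hyphae and spores of independent mutants with the parent after a week.

The timings are starting points, and support for the medium effect is qualitative, so run your MYM selection alongside as a check.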